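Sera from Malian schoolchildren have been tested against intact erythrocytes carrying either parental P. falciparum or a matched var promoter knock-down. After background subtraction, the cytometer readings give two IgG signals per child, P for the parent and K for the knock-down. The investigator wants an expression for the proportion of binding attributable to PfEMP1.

Write P = V + N, where V is PfEMP1 binding and N is everything else. Silencing appears incomplete, so K = R + N, with residual PfEMP1 binding R roughly equal to N. Subtracting K thus underestimates V.

Remove R by digesting knock-down cells before staining with 10 µg/mL trypsin (15 minutes, 37 °C), far below the RIFIN-cleaving 1 mg/mL. Their signal is T ≈ N, giving **V/P ≈ (P − T)/P**.

This lightly tested approximation requires trypsin-sensitive PfEMP1 and unchanged N, so check for a dose plateau and intact RIFIN and STEVOR on blots.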